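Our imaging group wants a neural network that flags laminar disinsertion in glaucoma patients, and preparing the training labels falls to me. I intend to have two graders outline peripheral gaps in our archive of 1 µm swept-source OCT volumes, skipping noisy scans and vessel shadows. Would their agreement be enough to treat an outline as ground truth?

Both graders could agree on something false. Ordinary OCT sometimes draws a convincing dark band beside the lamina, even en face, because its detection is polarization-dependent. My network could learn that band as disease.

Positive labels therefore need polarization-diversity scans with balanced reference beams. I'll match each outline to the gap in |E1 + E2|², then keep it only if the gap survives in the polarization-independent reconstruction, |E1|² + |E2|². Archive cases that can't be rescanned will be tagged "suspected, birefringence artifact not excluded" and left out of the ground truth.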